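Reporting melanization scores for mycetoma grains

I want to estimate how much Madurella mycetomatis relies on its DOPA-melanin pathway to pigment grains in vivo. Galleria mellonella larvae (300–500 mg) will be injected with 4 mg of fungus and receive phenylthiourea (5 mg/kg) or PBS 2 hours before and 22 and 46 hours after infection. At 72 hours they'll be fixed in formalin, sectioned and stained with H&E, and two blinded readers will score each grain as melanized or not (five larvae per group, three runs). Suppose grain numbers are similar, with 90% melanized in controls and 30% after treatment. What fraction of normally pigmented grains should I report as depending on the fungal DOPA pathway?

The tempting calculation is (90 − 30)/90, or about 67%. Assigning that to the fungus requires phenylthiourea to act on fungal pigment synthesis while leaving other sources of pigment alone.

The fungus, however, enters a larva that has already been dosed. Normally, its cell wall is recognized within minutes, triggering the prophenoloxidase cascade. Over the following hours, hemocytes surround the hyphae and deposit host melanin on and within the developing grain. Phenylthiourea is a classic inhibitor of this insect phenoloxidase, which also makes melanin through DOPA chemistry. A dose of 5 mg/kg corresponds to roughly 30 µM if evenly distributed, enough for substantial inhibition. The drug reaches the host enzyme before the fungus arrives, and the later doses renew the inhibition as grains form.

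At 72 hours, H&E shows brown pigment without identifying who made it. For the fungal interpretation to hold, host melanin would have to be a minor contributor, yet melanotic encapsulation is a principal response of Galleria to fungi. Moreover, the best-established pigments of M. mycetomatis are DHN-melanin and pyomelanin, whose synthesis does not require tyrosinase. Host inhibition could therefore plausibly explain the entire drop. Similar grain counts do not exclude this, since grains can form without darkening.

No fraction should be reported as depending on the fungal DOPA pathway. The supported statement is that phenylthiourea reduced the proportion of melanized grains by 60 percentage points, or about 67% in relative terms, most likely largely by suppressing larval melanization. Measuring hemolymph phenoloxidase activity and scoring pigment around heat-killed, unpigmented fungus with and without drug would test the host contribution. Fungal cultures with and without drug would test for a direct effect, but an in vivo fraction would require a fungus-specific intervention, such as disrupting the candidate enzyme.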